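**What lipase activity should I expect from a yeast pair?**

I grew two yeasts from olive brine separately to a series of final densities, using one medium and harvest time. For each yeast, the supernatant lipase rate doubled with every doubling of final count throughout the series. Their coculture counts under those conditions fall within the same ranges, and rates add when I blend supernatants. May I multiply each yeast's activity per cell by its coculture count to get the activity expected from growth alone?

**Best answer:** Yes, go ahead. That calculation misleads when secreted activity plateaus with population size, because output per cell then shifts with abundance even without a partner. Your rates are proportional to count across the densities that matter, so a single per-cell value describes each yeast.

Calculate the expected rate as q₁n₁ + q₂n₂, where each q is monoculture activity per cell and each n is coculture density. Carry through the assay and counting errors, then compare the result with your measured coculture rate. A clear difference indicates an apparent change in secretion.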